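Where does a signal go when a model has no place for it? One kind of MRI measures brain blood flow by magnetically labelling water. The usual analysis allows labelled water in grey and white matter only. Some also enters the surrounding fluid, and the fit credits it mostly to grey matter, overstating flow there.

In general, an unsuitable choice made before fitting reappears as error in the numbers fitted.

Exercise.

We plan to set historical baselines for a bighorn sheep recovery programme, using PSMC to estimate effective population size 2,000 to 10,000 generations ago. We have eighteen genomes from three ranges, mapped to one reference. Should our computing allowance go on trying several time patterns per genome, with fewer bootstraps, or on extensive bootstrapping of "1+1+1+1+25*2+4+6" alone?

Solution. The second option settles the model's structure in advance, and resampling under that structure cannot test it. The time pattern corresponds to the list of permitted tissues, and recent population size to grey matter flow. An unsuitable pattern can greatly inflate one interval, giving the programme a baseline that never existed.

The remedies differ, however. The MRI model is generally helped by an extra term, whereas giving PSMC extra parameters, by splitting its first interval, can create a false peak as well as remove one. Probably merging forces one size onto a changing history, while splitting leaves each estimate short of information. The outcome varies even within a species.

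Take the first option. Run each sheep with "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", keeping other settings constant. The first, unsplit run is essential, since both split runs could share an artifact. Select for each genome the pattern with the least extreme single-interval spikes, and bootstrap that one.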